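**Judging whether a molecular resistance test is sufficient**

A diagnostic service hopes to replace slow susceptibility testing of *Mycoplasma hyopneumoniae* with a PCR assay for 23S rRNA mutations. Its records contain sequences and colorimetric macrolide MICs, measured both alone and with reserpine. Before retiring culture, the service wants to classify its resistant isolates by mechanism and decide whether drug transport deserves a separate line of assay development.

A colorimetric MIC registers failure to acidify the medium, whatever the cause. Reserpine at 20 µg/mL, a dose accepted for other mycoplasmas, restrains *M. hyopneumoniae* directly. Counting every lowered MIC as efflux could therefore send assay development after an artifact.

First sort the records by inhibitor dose. Repeat those obtained at 20 µg/mL, or at any dose lacking growth controls, because no correction factor is established. Begin at 5 µg/mL, which can preserve normal growth while reducing some MICs several hundredfold.

Evidence for that concentration is confined to a single laboratory lineage. For diagnostic isolates, titrate reserpine alone at 5, 10 and 20 µg/mL against matched solvent. Retain the highest concentration that does not postpone the color change, testing lower if all do, and confirm by four days of daily viable counts.

Next divide each MIC without inhibitor by its partner with inhibitor. Reproducible quotients of at least four suggest efflux, although smaller ones cannot exclude it. Resistant isolates lacking target mutations would escape the PCR, and valid shifts among them justify investigating transporters.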